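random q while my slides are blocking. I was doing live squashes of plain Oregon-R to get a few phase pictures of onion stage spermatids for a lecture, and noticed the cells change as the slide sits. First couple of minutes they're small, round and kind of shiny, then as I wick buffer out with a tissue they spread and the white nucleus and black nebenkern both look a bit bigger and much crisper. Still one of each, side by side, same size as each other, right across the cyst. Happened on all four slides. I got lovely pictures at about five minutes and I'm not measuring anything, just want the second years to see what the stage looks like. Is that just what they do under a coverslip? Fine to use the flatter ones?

Yes, that's just what they do, and the flatter ones are fine to use. Wicking pulls the coverslip down, so the cells spread and lose the bright halo that rounded cells have in phase. One pale nucleus beside one dark nebenkern of the same size is exactly what your second years should see. If you take more, just stop wicking once they look crisp, as they'll eventually burst.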